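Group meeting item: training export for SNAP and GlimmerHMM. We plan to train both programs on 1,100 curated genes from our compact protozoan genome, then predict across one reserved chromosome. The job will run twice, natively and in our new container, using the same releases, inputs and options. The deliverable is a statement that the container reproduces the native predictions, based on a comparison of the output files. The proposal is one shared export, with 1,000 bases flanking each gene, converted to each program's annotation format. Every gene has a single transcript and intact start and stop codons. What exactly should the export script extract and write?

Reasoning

Are 1,000-base flanks a problem in a compact genome? They will often contain neighbouring genes, which training may treat as noncoding sequence. That could reduce accuracy. Does it threaten this deliverable? No. Both runs receive the same sequences, so they should learn the same imperfections. The claim is only that their predictions agree.

Could the export introduce a difference between runs? Not if it is written once and both read the same files. Are isoforms or partial genes a concern? The single transcripts and intact ends rule those out. Strand and coordinate mistakes could break training, but ordinary conversion handles them. I am confident the shared export is suitable, and I would go ahead as proposed.

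For each training gene, extract the genomic span from start codon through stop codon, with introns retained and 1,000 bases on each side. Shorten a flank only where the contig ends. Reverse complement minus-strand records, and recalculate coding exon positions relative to each extracted sequence. Use one-based, inclusive coordinates, with the stop codon inside the last exon. Write one multi-FASTA file with simple, unique identifiers in a fixed order.

For SNAP, write a ZFF file in that same order. Each record begins with a greater-than sign and the sequence identifier. Each exon line then gives its label, start, end and gene name. The labels are Einit, Exon and Eterm, or Esngl for a single-exon gene.

For GlimmerHMM, write one line per coding exon, giving the sequence identifier, start and end, with a blank line between genes.

Write the reserved chromosome as a separate FASTA file for prediction. Then give these same files to both runs and compare the outputs as planned.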